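Oversized cells can appear in a fungal strain whose repressible gene has not yet been turned down, possibly because its normal regulation is missing. Anyone measuring only the further change on repression will underrate that gene's contribution.

Rats repeatedly injected with vancomycin, as a comparison for oral dosing, also show falls in metabolites associated with gut bacteria. Bile may carry some drug to the intestine. Subtracting this group can understate the microbial effect. Neither starting point is really unaffected.

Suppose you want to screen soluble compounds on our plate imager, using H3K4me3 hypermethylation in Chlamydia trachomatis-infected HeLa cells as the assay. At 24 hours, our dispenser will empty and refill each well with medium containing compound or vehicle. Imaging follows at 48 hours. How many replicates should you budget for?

Replication depends on your signal window, and a control procedure that acts like a hit narrows it. Your refilled wells are already shifted, like the fungus and the injected rats: changing medium at 24 hours partly suppresses hypermethylation at 48. You could miss weak hits or buy replicates to offset an avoidable loss.

Run a 24-well pilot first, with triplicate untouched, refilled, vehicle and compound wells, infected and mock-infected. Dose the last two by mixing stock into about 100 µL of their own medium and returning it. If vehicle matches untouched, adopt that delivery, calculate replication from its window and variance, and keep untouched infected wells on every plate.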